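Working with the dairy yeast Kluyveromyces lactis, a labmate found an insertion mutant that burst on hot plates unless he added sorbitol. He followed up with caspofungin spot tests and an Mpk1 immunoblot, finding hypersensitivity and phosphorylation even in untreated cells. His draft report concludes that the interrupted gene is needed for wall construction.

That conclusion is premature, because glycerol-driven pressure against a reinforced wall could give identical results. He should compare Zymolyase lysis rates with the parent's, including enzyme-free controls, and measure internal glycerol in unstressed cells. Above all, he should block glycerol synthesis by removing every GPD1/GPD2 counterpart, then retest the phenotypes. Slow digestion, elevated glycerol and rescue together implicate glycerol handling, while the opposite pattern supports his draft. This alternative comes from one Saccharomyces background, so these tests must establish whether it holds here. Meanwhile, he can claim only constitutive wall stress.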